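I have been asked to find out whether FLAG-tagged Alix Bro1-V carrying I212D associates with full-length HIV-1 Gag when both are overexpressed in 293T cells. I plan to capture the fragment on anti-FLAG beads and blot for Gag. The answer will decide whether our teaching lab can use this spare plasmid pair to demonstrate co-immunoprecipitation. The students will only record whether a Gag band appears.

A hasty yes could mistake Gag sticking to the beads for association, so I need a lane without bait. Do I also need truncated Gag?

I would if I meant to call I212D selective and blame a phenotype on lost CHMP4 binding. Bro1-V holds Gag at both NC and p6, and a full-length pull-down can survive the loss of one contact. The mutant does fail to recover p6-deleted Gag, on blots that haven't been quantified. But nobody here is assigning a function to a contact. Association through either site counts, so full-length Gag is exactly the partner I should test.

I expect a band, though the evidence for one is only anecdotal, which is a good reason to try it before the class does. I will run mutant, wild type and empty vector with equal Gag inputs, and check that both fragments are expressed and captured. If the mutant brings down Gag clearly above the empty-vector lane, I will record that they associate and approve the pair.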